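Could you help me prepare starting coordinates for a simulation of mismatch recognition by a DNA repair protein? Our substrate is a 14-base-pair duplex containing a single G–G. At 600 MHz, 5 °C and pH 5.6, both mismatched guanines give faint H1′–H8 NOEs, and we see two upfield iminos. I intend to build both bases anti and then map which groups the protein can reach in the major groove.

Your groove map depends on base orientation, so settle that first. Begin with a Hoogsteen pair alternating between syn–anti and anti–syn, with one imino bonded and one exposed. Alternation can wash out the strong syn NOE, while your chilled, acidic buffer can preserve both imino signals.

Substitute N1-methylguanosine, in its deoxy form, at one mismatch position to hold a single orientation. Measure its C8 shift, expecting about 4 ppm downfield of anti guanines. If that appears, and one imino vanishes while the rest barely move, simulate both orientations of the unmodified substrate.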